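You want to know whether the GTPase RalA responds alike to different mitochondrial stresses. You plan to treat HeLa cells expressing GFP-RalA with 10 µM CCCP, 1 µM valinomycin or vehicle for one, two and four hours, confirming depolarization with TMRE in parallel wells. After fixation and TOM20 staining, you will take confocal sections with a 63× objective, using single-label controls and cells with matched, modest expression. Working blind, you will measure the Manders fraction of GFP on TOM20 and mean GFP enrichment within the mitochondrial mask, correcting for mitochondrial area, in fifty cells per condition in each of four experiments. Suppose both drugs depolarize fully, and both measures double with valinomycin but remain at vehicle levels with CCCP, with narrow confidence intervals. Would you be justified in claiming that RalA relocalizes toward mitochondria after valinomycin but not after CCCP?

Full depolarization with both drugs rules out an inactive CCCP stock, and matched expression, single-label controls and blind scoring leave little room for bleed-through or selective measurement. Valinomycin swells mitochondria, so a larger mask could capture more GFP by chance, but I have corrected for area. Nor should CCCP erase much of my TOM20 signal, since HeLa cells lack the Parkin that drives its rapid degradation. If the narrow intervals reflect the four independent experiments, I believe the difference.

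How much does the agreement between my two measures add? Both depend on GFP inside the TOM20 mask, and neither describes how the remainder is arranged. That matters for RalA, a lipid-anchored protein found on the plasma membrane and on endocytic vesicles. It could approach mitochondria aboard vesicles without ever entering their outer membrane.

Suppose CCCP draws RalA from the cell surface into vesicles that gather beside mitochondria. Those in direct contact would blur partly into the mask, so my flat values argue against extensive docking. But a 63× confocal objective resolves roughly a quarter of a micrometer laterally, and vesicles half a micrometer away would lie mostly outside. RalA could travel many micrometers toward mitochondria, starting and ending outside the mask, while both measures stayed at vehicle levels. I would then report a response to only one drug when both had moved the protein, with different final positions. More cells would only make that misleading result more precise.

I do not know that this happens, but the images I will already have can test it. I will measure GFP in bands of increasing distance from the mitochondrial edge, still blind, normalizing for band area and total cellular signal. A profile matching vehicle would support the negative claim for CCCP at these three times.

Until then, I would not claim that RalA moves toward mitochondria only after valinomycin. I can confidently say that valinomycin increases GFP-RalA overlap with mitochondria, while CCCP does not at one, two or four hours.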